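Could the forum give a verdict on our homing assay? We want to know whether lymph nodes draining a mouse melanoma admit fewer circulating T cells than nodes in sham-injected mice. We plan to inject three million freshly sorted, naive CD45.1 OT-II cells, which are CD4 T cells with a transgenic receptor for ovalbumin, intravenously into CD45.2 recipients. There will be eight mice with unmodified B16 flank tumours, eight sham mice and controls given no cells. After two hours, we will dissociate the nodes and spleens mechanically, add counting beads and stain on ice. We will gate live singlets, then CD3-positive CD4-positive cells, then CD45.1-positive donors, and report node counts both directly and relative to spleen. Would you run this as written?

The result at issue would be fewer donor cells in tumour-draining nodes after two hours. It supports reduced entry only if other routes to a low count are implausible or already distinguishable.

Antigen recognition could alter retention or make activated cells harder to extract. However, OT-II cells recognize ovalbumin, which unmodified B16 lacks, so cognate trapping has no evident basis. Differences in proliferation cannot develop in two hours. Faster exit is also an unlikely explanation, because naive T cells are known to spend many hours in a node before leaving. The short interval therefore makes accumulation a reasonable measure of entry, and leaves little time for rejection or differential survival.

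A poor injection, or a systemic tumour effect on circulating cells, could lower node counts without any local change. The spleen provides a check on donor supply, and reporting direct counts alongside the ratio would reveal a difference driven only by an enlarged spleen. Any loss of homing ability during sorting would affect both groups receiving that preparation.

An enlarged draining node could dilute donors among host cells and lower their percentage even with normal entry. Bead-based absolute counts remove that ambiguity. Unequal recovery is conceivable, but naive lymphocytes are readily released mechanically, and nothing stated suggests a substantial bias. Mechanical preparation and cold staining also avoid enzymatic loss of the gating markers. With no cognate stimulation, there is little reason for donors to downregulate CD3 and fall outside the gate, while the mice given no cells establish the background of false CD45.1 events.

Three million transferred cells should supply readily countable numbers per node, and eight mice per group is reasonable for detecting a sizeable effect, although a subtle one could be missed. None of the competing explanations remains strong enough to justify another arm or procedure. With good confidence, a lower donor count, supported by the spleen comparison, can be read as reduced admission of naive CD4 T cells to the draining node. The assay should be run as written.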